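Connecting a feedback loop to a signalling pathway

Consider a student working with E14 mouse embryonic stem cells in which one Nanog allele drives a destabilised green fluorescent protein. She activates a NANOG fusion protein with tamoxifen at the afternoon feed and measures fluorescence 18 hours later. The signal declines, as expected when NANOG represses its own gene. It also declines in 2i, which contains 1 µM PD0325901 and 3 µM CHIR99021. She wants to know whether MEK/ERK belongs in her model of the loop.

Striking ERK from the model would wrongly assume that it had been off all night. In 2i, phosphorylated ERK (pERK) is undetectable for about 4 hours after feeding, then returns from roughly 8 hours. The GSK3 inhibitor CHIR99021 causes this rise by an unresolved mechanism that needs no NANOG induction.

The informative medium is serum/LIF containing PD0325901 alone. There, pERK remains suppressed for a full day and autorepression is lost. Laboratories have not all obtained the same results, so the pattern must be confirmed in the line at hand.

First, the student should separate the drugs, growing cells for at least two passages in serum/LIF with neither, each alone, and both. Serum-free 2i is included if it is her routine medium.

Second, she blots pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, loading PD0325901 and 2i lysates together. An early sample alone would miss the rebound. Where pERK returns, she varies one inhibitor at a time to find doses that sustain suppression.

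Third, she pairs activated and untreated cultures in each medium, since baseline NANOG can be about twice as high with PD0325901 alone as in 2i. Repression is 1 − (induced/uninduced), calculated from background-subtracted medians in at least three biological replicates.

Fourth, she confirms adequate activation everywhere, because poorly inducing clones and Nanog-low cells barely autorepress even without drugs.

Finally, she compares repression with the blots. Loss under continuous suppression, with persistence where pERK recovers, indicates dependence. Using 2 µM SU5402 or deleting Fgf4 or Fgfr2, without CHIR99021, provides a cross-check. Independence requires a response that survives suppression verified throughout.

That residual ERK drives repression in 2i remains an inference. She can test it by retaining CHIR99021, eliminating the rebound with an ERK inhibitor, and measuring repression again.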